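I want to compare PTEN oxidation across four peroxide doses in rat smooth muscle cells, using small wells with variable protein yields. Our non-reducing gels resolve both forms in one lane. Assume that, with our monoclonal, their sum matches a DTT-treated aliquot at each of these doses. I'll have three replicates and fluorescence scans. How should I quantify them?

Variable yield needn't trouble you, since both forms share a lane and loading affects them together.

What I look for is one antibody totalling different chemical forms, because any form that it recognises weakly gets undercounted. S-nitrosocysteine can do that to PTEN, probably by masking an epitope, so that signal disappears and oxidation is underestimated. But this requires oxidized protein to give less signal than it does once reduced. Your sums match the DTT aliquots throughout your peroxide range, so nothing is going missing.

Go ahead with the standard calculation. Subtract local background from each band, compute 100 × oxidized/(oxidized + reduced) within each lane, and plot the three replicates against dose.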